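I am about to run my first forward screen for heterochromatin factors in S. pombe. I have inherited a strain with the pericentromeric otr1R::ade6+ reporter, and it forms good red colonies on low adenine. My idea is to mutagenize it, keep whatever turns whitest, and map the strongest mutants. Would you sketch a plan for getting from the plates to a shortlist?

Before picking anything, identify the allele at the endogenous ade6 locus and plate a clr4∆ strain with that allele beside your parent. This shows what total loss of H3K9 methylation looks like on your medium. Experience across labs is mixed, so trust that plate over any description.

If you have ade6-DN/N, expect a definite pink and collect colonies of that shade. Keeping only the whitest would throw away canonical mutants. It could also bring in chaperone or transcription mutants, or cells that have shut down a pigment gene while the reporter remains silent. Reporter RT-qPCR will reveal that last possibility.

If you have ade6-m210, collect faint pink to nearly white colonies, accepting that these classes will overlap more.

Next, restreak with the controls and move sickly or temperature-sensitive isolates down the list. Avoid ranking by growth without adenine, which favors chaperone mutants. Look for strongly increased tlh or cenH RNA to distinguish general heterochromatin defects from RNAi defects. Finish with H3K9me2 ChIP normalized to act1, where complete loss gives background at both dg and tlh.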